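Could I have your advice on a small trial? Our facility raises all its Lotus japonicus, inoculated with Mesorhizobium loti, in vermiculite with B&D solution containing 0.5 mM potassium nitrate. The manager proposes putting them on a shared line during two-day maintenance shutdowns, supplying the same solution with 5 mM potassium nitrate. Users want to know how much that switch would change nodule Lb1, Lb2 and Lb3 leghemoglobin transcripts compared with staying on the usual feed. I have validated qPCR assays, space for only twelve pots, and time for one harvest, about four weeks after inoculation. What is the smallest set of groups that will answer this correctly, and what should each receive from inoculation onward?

Our plants would reach a real shutdown with nodules formed on 0.5 mM nitrate, so the trial plants need that same history. If we gave 5 mM from inoculation, we would risk fewer and less developed nodules, and their leghemoglobin transcripts would reflect weeks of altered development. Every pot should therefore start on the usual feed, with the switch coming two days before harvest.

At the switch, we have to get the nitrate to the roots. Vermiculite holds plenty of old solution, so a light top-up could deliver much less than the shared line would, while a heavy flush could deliver it faster. Copying the line's volume and schedule gives us the exposure users will actually face. Watering the controls identically keeps wetness and root aeration out of the comparison.

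Two days should be enough for mature nodules to show a transcript response, even if they still look pink. Returning them to the usual feed before harvest would mix that response with recovery, so we collect at 48 hours. We don't need a pre-switch group, because the comparison is with plants of the same age that stayed put, and uninoculated plants would give us no nodules to measure.

At picking, choosing only pink nodules would discard those responding most, so we take them all and freeze them promptly as usual. Plants sharing a pot also share a dose, making the pot our replicate. The assays are already validated, and each RNA sample serves all three genes.

We can be confident in two randomised groups of six pots. Both receive B&D with 0.5 mM potassium nitrate from inoculation to day 26. One then receives 5 mM for 48 hours while the other stays at 0.5 mM, both at the shared line's volume and schedule. We harvest together on day 28, pooling all nodules within each pot, and report each transcript's fold change against controls.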